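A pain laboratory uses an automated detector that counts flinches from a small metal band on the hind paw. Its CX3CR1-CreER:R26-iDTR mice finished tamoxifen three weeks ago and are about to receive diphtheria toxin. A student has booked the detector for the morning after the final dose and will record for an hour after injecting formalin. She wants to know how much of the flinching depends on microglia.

**1. Which cells will be missing on the morning she has booked?**

She will have lost both microglia and the resident macrophages of the dorsal root ganglia (DRG). Waiting after tamoxifen spares blood monocytes and paw skin macrophages, but DRG macrophages stay sensitive to the toxin. Because they can also promote pain, her session would probably confound the two and could overstate the role of microglia by an unknown amount.

**2. How should she schedule the work?**

She should call the final dose day 0, then inject formalin and record on day 3. DRG macrophage numbers have recovered by then, while spinal microglia remain largely absent. This assumes four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart, a gap of at least three weeks, and two toxin doses of 50 µg/kg, 48 hours apart.

Evidence for the window is thin, so she should first collect about six mice per point before toxin and on days 2, 3 and 4. She counts Iba1-positive cells in dorsal horn and lumbar DRG and F4/80-positive cells in paw skin, then divides each density by its control value. The right day is the earliest with DRG and skin ratios near one and a low spinal ratio.

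**3. If second-phase flinching falls and the first phase is intact, was ablation selective?**

The trace cannot tell her, since depleting macrophages with clodronate liposomes can give the same pattern. She must stain cord, DRG and paw skin from the recorded mice. She should also confirm that rotarod performance and uninflamed mechanical and thermal thresholds match toxin-treated controls. Even then, the returned macrophages may not function normally, and the loss of brain microglia prevents her from assigning the effect to the cord alone.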